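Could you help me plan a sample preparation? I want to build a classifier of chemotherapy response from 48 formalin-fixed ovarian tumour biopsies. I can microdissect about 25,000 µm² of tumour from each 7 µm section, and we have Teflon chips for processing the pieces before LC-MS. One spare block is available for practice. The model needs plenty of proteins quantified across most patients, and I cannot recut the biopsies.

Most people would begin with a few microlitres of strong buffer containing dodecyl maltoside (DDM) to guard against surface losses. In drops suspended from Teflon, that protection is probably unnecessary, and each increase in DDM tends to cost identifications, leaving your model fewer features.

Make your default 13 µL of detergent-free 25 mM triethylammonium bicarbonate. Suspend the drops over a prechilled 96-well plate, heat at 90 °C for 40 minutes with the block uncovered, and cool for five. Digest in the suspended drop with 2.5 µL of 10 ng/µL trypsin/Lys-C for an hour at 37 °C. Quench with 1 µL of 10% formic acid, then load conditioned C18 tips at 800 × g for a minute. Leave fixed cysteine alkylation out of your search.

Reports on omitting DDM conflict, so use that spare block first. Assign five or more matched regions each to zero, 0.02% and 0.1%, alongside reagent and empty-membrane blanks. Search each group by itself and review depth, precision and missed cleavages. Then fix one recipe for all 48 patients.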